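A measurement that pools several contributions exaggerates whichever one we name it after. Anatomists score software that aligns brain sections to an atlas by the distance between an expert's matching landmarks. Her own misplacements are in that distance too, so the "algorithm error" can be mostly human.

Physiologists score rehydration as drink swallowed minus urine passed. Concentrated milk drinks can hold water in the bowel, and when it leaves in stool, it still counts as "retained". Both labels conceal a second contributor.

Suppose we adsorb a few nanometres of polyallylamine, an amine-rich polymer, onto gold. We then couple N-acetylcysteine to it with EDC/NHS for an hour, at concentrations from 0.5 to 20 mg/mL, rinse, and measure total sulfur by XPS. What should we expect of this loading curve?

Sulfur is our pooled score, and thiol bound directly to gold is our expert's error or stool water. The curve may keep climbing while grafting does not. With ultrathin chitosan, excess thiol apparently displaces the polymer from the metal, so a sulfur surge can mean coating loss. For polyallylamine we should suspect this and test it.

Stool water can be subtracted, but subtraction cannot rescue a damaged film. Choose the concentration by integrity first. Compare ellipsometric thickness and gold signal with a buffer-only control, because in chitosan these change before gold-bound sulfur shows at 162 eV. Discard conditions with thinning, rising gold or that peak, and read loading only from the remainder.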